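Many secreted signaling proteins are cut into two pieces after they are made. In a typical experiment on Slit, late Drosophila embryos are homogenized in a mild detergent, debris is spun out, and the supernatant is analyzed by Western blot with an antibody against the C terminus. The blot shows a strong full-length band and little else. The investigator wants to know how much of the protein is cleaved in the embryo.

Establish whether the fragment was recovered before interpreting its absence. Pieces of one protein can differ in extractability, so a cleared lysate may contain plenty of full-length Slit while a fragment is discarded with the debris.

Results differ between labs for unknown reasons. The C-terminal fragment can be clear near 80 kDa without collagenase, or rarely visible until collagenase reveals it near 40 kDa. Check its behavior in your own preparation.

1. Inspect both sizes, noting your buffer and clearing spin, and probe for the N terminus. A fragment near 150 kDa indicates cleavage even without its partner. Verify an 80 kDa band with amontillado protease mutants, in which it should nearly vanish.
2. If neither C-terminal band appears, dissociate about 75 embryos in 500 µL of M3 medium with about six strokes of a loose Dounce pestle, without twisting. Calibrate by blotting the medium, aiming to release Slit without tubulin, which suggests cell damage.
3. Spin at 4,000 × g for five minutes and blot the medium for fragments. Any concentrator needs a cutoff well below 40 kDa.
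4. Wash the cells in PBS, resuspend in 20 µL of PBS, and add 2 µL of 10 mg/mL type VII collagenase. Incubate for 20 minutes at room temperature beside a matched sample without enzyme.
5. Spin at 4,000 × g for seven minutes and blot the supernatants and lysed pellets.
6. Extract the detergent-insoluble pellet in hot SDS, and check that collagenase does not generate the fragment from soluble full-length Slit.

A band seen only after digestion is consistent with matrix retention, although the evidence for that explanation is qualitative and does not exclude degradation. The ratio fragment / (fragment + full-length) estimates the steady-state cleaved fraction only if both forms are recovered and detected comparably.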